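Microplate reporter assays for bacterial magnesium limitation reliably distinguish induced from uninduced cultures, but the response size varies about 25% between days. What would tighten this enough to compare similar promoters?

I'd run all the promoters together on each plate and express each relative to a reference promoter measured that day. Much of a 25% daily shift is usually shared between strains, so it cancels in the ratio. Choose a magnesium-responsive reference of similar strength, because a constitutive one won't track how severe the limitation was.

1. Control magnesium carryover. Grow precultures to the same exponential OD in defined medium, wash twice in magnesium-free medium, and inoculate at a fixed OD, around 0.02. Just 1% carryover from 1 mM medium adds 10 micromolar, as much as a typical inducing condition contains.

2. Use one batch of medium and one magnesium stock throughout. Around 10 micromolar for induction and 2 to 10 mM for repression are common starting points. Hold the pH steady with a buffer, and watch casamino acids, which can contribute magnesium.

3. Read every 10 minutes or so and compare over a matched OD window, because cultures exhaust magnesium at different times. For a stable fluorescent reporter, use the rate of fluorescence increase divided by OD. For lux, use luminescence divided by OD.

4. Subtract medium blanks and promoterless background, and report induced and basal activities separately. A barely detectable baseline can account for most of the noise in a fold change.

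5. Fix the gain, volume, temperature and shaking. Fill the outer wells with water, and change strain positions between days.

Start with three wells per strain on four separate days, using fresh colonies each time. Average the wells and analyse log activity with day as a blocking factor. If the ratios vary by 10% between days, about four to five days should resolve a 20 to 25% difference, whereas a 10% difference needs roughly ten or more.

If that is still too noisy, add a constitutive second colour and use single-copy reporters at the same chromosomal site. A magnesium titration is better if you suspect the promoters differ mainly in activation threshold.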